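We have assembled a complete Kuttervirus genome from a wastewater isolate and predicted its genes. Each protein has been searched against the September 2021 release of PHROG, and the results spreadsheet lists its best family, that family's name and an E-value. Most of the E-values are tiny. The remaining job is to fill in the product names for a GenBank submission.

**Assigning product names**

1. Confirm membership. Build HHblits profiles against UniRef30 and accept PHROG matches with probability at least 80% and E-value at most 1e-4. These scores measure similarity to a family, whose name may still be wrong.
2. Look for duplicates of normally single roles, because they expose suspect names. Of two small terminases, favor the one beside the large subunit.
3. Search every profile against pdb70, since searching only unknowns misses confident errors. Consider probabilities above 80% with E-values below 1e-3, and check that coverage extends beyond one small domain.
4. Read the neighbors, which often share a pathway. In Kuttervirus, the phrog_800 "terminase small subunit" lies among nucleotide metabolism genes, far from the terminase pair, and matches deoxynucleoside kinase structures.
5. Override a name when structure and context agree on an alternative, however strong the family match. Call phrog_800 "putative deoxynucleoside kinase", as its activity is inferred. Record the original label, release and evidence. Mark unresolved cases uncertain.
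6. Check that relatives share the arrangement and that another gene still supplies any essential role you removed.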